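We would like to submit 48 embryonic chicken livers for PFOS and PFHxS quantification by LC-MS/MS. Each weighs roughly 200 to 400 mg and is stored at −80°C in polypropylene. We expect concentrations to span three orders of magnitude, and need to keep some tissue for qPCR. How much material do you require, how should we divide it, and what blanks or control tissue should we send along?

Plan on sending about 100 mg per liver. Around 50 mg is usually enough for one extraction, leaving enough for a repeat, and both compounds are measured in the same run. Even your smallest livers will cover this and qPCR.

1. Take the qPCR piece first. Working on dry ice without thawing, cut 20 to 30 mg into an RNase-free tube and return it to −80°C. Keep any surplus as a backup.

2. Put the chemistry portion in a preweighed polypropylene screw-cap tube and record its wet weight to the nearest milligram or better, before frost builds up. Sample the same lobe each time where possible, and add no buffer or RNAlater.

3. Work from controls up to the highest dose, using a fresh steel blade and methanol-rinsed forceps for each liver. Avoid PTFE, including cap liners, and coated papers.

4. Include three empty tubes from the same lot, plus two or three process blanks of PFAS-free water passed over your cleaned tools during cutting. Send some unopened water too.

5. Supply 1 to 2 g of pooled, untreated liver of similar age for matrix blanks and recovery spikes. Shop-bought chicken liver can substitute after screening. Treat your vehicle controls as individual samples, since background PFOS is common in eggs.

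6. If these were dosed, send the vehicle and about 100 µl of each dosing solution, bagged separately from the tissue.

7. Ship overnight on dry ice early in the week, with a list of IDs, weights, treatments and expected concentrations.

Three orders of magnitude is manageable, but flag the high samples so that dilution and internal standard amounts can be planned and carryover avoided. Before cutting, tell us the lowest concentration you need to measure and whether you want linear and branched isomers reported separately. If you need to go below roughly 1 ng/g, send everything left after the qPCR piece from your control and low-dose livers.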